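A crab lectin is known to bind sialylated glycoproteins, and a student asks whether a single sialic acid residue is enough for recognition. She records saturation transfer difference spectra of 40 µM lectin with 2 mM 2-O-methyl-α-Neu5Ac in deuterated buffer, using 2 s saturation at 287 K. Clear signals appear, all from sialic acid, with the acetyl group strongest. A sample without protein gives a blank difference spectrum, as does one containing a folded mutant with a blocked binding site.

Signals confined to sialic acid can mislead when the ligand is an oligosaccharide, because an adjoining sugar may make necessary contacts without giving a resolved signal. That situation calls for comparison with a linkage isomer and the monosaccharide glycoside. Here, however, the ligand is already the monosaccharide glycoside. There is no adjoining sugar to contribute, so the straightforward reading is correct and the analysis proceeds normally.

1. Process the off-resonance and on-resonance spectra with identical phasing and baseline treatment, and assign the ligand peaks in the off-resonance spectrum.
2. Integrate each resolved resonance over the same limits in both spectra. Calculate its fractional effect as STD = (Ioff − Ion)/Ioff, and list overlapping resonances as undetermined.
3. Inspect the protein-free control. Its blank difference spectrum shows that the irradiation does not saturate the ligand directly.
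4. Inspect the mutant control. Loss of the signals with a folded protein whose site is blocked supports binding at that site.
5. Divide each effect by the largest and multiply by 100 to obtain a relative map. The strong acetyl response suggests that this group lies near protein protons. Treat the ranking as approximate, since relaxation also affects intensities at a single saturation time, and hydroxyl contacts are not directly observed.
6. Report the result with its conditions. The lectin detectably binds 2-O-methyl-α-Neu5Ac at 2 mM and 287 K, so one α-linked sialic acid residue is sufficient for recognition.

The student needs no further ligand to answer her question. Her result does not supply a dissociation constant, and larger glycans might bind more or less strongly. Those are separate questions that she can address by titration if the project requires it.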